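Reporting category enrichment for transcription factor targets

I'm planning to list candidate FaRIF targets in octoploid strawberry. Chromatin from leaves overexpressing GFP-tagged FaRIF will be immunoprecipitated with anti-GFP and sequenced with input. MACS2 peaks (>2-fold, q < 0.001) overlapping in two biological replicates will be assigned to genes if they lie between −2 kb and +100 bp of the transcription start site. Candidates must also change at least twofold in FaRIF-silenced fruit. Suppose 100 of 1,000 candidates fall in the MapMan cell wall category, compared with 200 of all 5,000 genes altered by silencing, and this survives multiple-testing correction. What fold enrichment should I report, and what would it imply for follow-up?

I'll follow a gene into the final count. It must be bound in leaves, have a reproducible peak in the promoter window, and change in silenced fruit. That last filter could itself favour cell wall genes, since ripening remodels the wall. But my background is the 5,000 genes that passed the same filter, so that preference is already accounted for. The candidates are 10% cell wall genes and the background is 4%.

What gets left behind? Fruit-specific sites closed in leaves and distant enhancers will be missed, while overexpression may add weak sites. These alter the list, but to create the enrichment they would have to favour cell wall promoters strongly. Half of the responsive cell wall genes have peaks, against about 19% of the others, and I see no particular reason for an artefact that large.

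Reads can also be lost or shared among the octoploid's homoeologues, so one binding pattern might count several times. That could flatter the significance, but copies enter the background too, and the ratio would collapse only if cell wall candidates were disproportionately duplicated.

I would report 2.5-fold enrichment, (100/1,000)/(200/5,000), relative to all genes altered by FaRIF silencing, with the counts and adjusted P value. It makes cell wall genes a sensible priority among the candidate direct targets. I would follow up selected ones with ChIP-qPCR in fruit, promoter reporters with mutated binding sites, and firmness or wall composition measurements, since enrichment alone does not establish direct regulation of any individual gene.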